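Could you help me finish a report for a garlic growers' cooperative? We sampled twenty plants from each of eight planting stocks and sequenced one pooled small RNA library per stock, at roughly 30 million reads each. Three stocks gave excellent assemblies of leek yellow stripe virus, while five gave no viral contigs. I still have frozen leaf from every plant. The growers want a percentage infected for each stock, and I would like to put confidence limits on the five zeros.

Please hold off on those limits, because you do not yet have zeros. The amount of viral small RNA in a leaf depends on how much virus is present and how actively the plant silences it. Similarly infected pools can differ a thousandfold, so a deep library can lack contigs even when most of its plants are infected. Your three strong stocks cannot establish sensitivity for the other five.

I would proceed as follows.

1. Extract each frozen leaf separately, saving some tissue. Reserve part of each extract and combine equal RNA amounts to rebuild the eight pools.
2. Draw up a candidate list from all your contigs and regional garlic surveys, making sure the database includes newly described viruses.
3. Map each library against the whole list. Record contigs, genome coverage and reads per million (mapped reads ÷ total reads × 1,000,000). One working rule flags a virus on any two of a contig, over 200 reads per million and over 60% coverage. Falling short does not show absence.
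4. Run RT-PCR for every candidate on all eight pools, using primers checked against your assemblies. Including the five apparently clean stocks is the step most likely to change your report.
5. Use positive and negative controls, and sequence the amplicons, since garlic sequences could give a convincing band. Return to the saved tissue to check surprising positives for contamination.
6. For each positive pool, test all twenty plants. Give the growers 100 × positives ÷ plants tested, with an exact binomial interval.
7. Examine read lengths wherever the results conflict. Plentiful 21–22 nucleotide reads across the genome support active silencing, but sparse mixed lengths or a 24-nucleotide peak do not exclude infection.

Evidence on how often sequencing misses infections is thin and may not carry over to garlic, so use step 4 as your own check. If RT-PCR is unavailable, report "at least one plant infected" for three stocks and "not detected by small RNA sequencing; number infected undetermined" for five.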